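A selection rule fitted to typical successes loses the atypical ones, and what remains seems to confirm the rule.

In long-read sequencing, software checks large deletions against an expected fall in read depth. A real deletion can fail that check, possibly through uneven coverage, so someone with two damaged gene copies is reported as having one.

In cell engineering, clones are often picked for making extra protein. With the self-repressing regulator CRY1, functioning clones can contain less overall, possibly because of feedback. They are thrown out before their activity is measured.

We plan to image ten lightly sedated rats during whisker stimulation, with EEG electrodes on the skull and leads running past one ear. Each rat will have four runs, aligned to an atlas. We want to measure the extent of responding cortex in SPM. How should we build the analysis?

Look for the equivalent entry requirement.

| Case | Requirement | Possible loss |
|---|---|---|
| Sequencing | Expected depth | Real deletion |
| Clones | Extra protein | Working clone |
| SPM default | Above 80% of global mean intensity in every volume | Dim cortex |

Any such loss would understate the responding area, and one rat's hole would become everyone's.

In human scans, EEG equipment, probably the cables, can darken cortex enough that SPM never tests it. Rat hardware differs, so find out directly. Lay each rat's mask and the group mask over the atlas, and examine the mean images along the leads' route. For excluded cortex that still has signal, lower the intensity threshold, provide an explicit rat brain mask and refit. Unlike a discarded clone, it can be recovered from the original data. Measure extent only after verifying that the whole region is included.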